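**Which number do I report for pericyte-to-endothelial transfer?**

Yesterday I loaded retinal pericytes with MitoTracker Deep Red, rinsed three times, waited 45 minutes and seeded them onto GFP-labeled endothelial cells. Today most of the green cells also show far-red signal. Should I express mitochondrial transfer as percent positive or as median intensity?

**Accepted answer:** Neither is interpretable yet. Pericytes can keep shedding dye long after 45 minutes, and endothelial mitochondria will absorb it, raising both numbers without any organelle moving.

Repeat with a full day between staining and mixing. Label attached pericytes at 100 nM for 20 minutes at 37°C, rinse with PBS and wash five times in growth medium. **Leave them in dye-free medium at least overnight, ideally for 24 hours.** Then rinse, detach, wash the pellet twice and seed 1:1.

Alongside each run, let some rested donors condition medium for the length of your assay. Filter it and apply it to recipients for the same time, doing likewise with medium from unstained donors. The difference in percent positive is your background. It should be close to zero, with matching medians. This check matters because the timing has been established for few cell types.

Then report percent positive together with that background. Since dye might also travel through junctions, verify discrete mitochondria inside recipients by confocal imaging and confirm with a genetically encoded mitochondrial label.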